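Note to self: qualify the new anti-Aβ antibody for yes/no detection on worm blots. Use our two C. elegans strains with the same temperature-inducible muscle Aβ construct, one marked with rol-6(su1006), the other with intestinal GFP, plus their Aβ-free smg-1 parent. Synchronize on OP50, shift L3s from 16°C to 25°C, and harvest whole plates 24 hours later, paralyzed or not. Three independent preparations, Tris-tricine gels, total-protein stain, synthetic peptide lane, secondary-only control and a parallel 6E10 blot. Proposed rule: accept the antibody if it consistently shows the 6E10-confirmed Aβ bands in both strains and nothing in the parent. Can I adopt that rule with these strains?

Besides Aβ, the two transgenic strains differ from their parent in their markers. One makes an altered cuticle collagen and rolls, and the other makes GFP in its gut. Rolling could complicate a movement assay, but whole plates are harvested regardless of paralysis, so behaviour does not decide which worms reach the gel.

Could the antibody recognize a marker instead? Binding to GFP or the mutant collagen would give a band peculiar to one strain. The rule demands bands in both, at positions confirmed by 6E10, with synthetic peptide as a reference. Having different markers therefore strengthens the test.

The strains may also differ in transgene copy number, growth and Aβ accumulation. Those differences could change band intensity or the balance of monomer and oligomers, but the claim is only presence or absence. The parallel 6E10 blot shows whether each preparation contains detectable Aβ, so failed induction would not be mistaken for a failed antibody.

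Is the parent a fair negative? It shares the smg-1 background, the OP50 and the temperature shift, so bacterial proteins and products of warming or impaired RNA surveillance should appear there too. The total-protein stain rules out a blank caused by underloading, and the secondary-only control identifies signal that does not depend on the new antibody.

What the parent lacks is the sickness that Aβ causes, so a stress protein could be induced in both expressing strains alone. To fool this test, however, it would have to be undetectable in the parent and migrate with the confirmed Aβ bands on a gel suited to small peptides. Meanwhile, the peptide lane shows directly whether the antibody binds Aβ with no worm protein present. That coincidence is too remote to justify building more control strains, and three independent preparations guard against a chance result.

The rule can be adopted with these strains as written, and an antibody that passes is qualified for yes/no detection on these worm blots.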